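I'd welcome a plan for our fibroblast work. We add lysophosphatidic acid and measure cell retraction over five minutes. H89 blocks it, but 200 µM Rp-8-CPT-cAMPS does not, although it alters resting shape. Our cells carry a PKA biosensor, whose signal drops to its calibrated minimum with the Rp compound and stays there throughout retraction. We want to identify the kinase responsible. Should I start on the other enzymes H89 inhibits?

Yes, start there. An Rp compound can misleadingly fail when a strong stimulus raises cAMP enough to outcompete it, which is possible even with Gi-coupled receptors. That situation calls for retesting with three- to fourfold less agonist. Your biosensor, however, shows that PKA remains suppressed while the cells retract, so the antagonist is holding and that titration is unnecessary.

Treat the H89 effect as probably off-target. ROCK is a sensible first candidate, because H89 inhibits it and it drives contraction. Test Y-27632 against vehicle with matched unstimulated controls, then confirm by knockdown.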